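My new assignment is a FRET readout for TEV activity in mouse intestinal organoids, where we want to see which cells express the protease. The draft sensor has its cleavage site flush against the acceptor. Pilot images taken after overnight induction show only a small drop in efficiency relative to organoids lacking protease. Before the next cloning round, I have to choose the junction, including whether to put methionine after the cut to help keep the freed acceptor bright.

I will add a charged spacer, about ten residues long, after the site and leave the glycine alone. That should improve cutting and may also protect the freed acceptor. Against a folded domain, most sites can survive overnight, and methionine, though acceptable in vitro, could erase what little cleavage I have. I cannot assume the fix transfers to organoids, so I will compare both junctions at matched, subsaturating induction. I want efficiency with protease divided by efficiency without it near zero, with about one acceptor remaining per donor.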